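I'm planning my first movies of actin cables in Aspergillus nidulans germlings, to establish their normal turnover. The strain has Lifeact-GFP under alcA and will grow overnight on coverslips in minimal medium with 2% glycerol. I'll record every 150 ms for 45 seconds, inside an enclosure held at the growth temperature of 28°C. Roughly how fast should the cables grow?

Most people would worry about cells cooling on the stage, but your enclosure takes care of that.

What catches my attention is that your definition of normal will come entirely from cells containing a probe that engages its target. Such probes can move the quantity being measured, and then faithfully report the altered value. In bacteria, a heme-consuming sensor can make a heme-rich mutant appear heme-poor even without inducer, possibly because its promoter leaks.

Your promoter is also active without inducer, since glycerol derepresses it. Lifeact stabilizes its target rather than consuming it, and at that expression level cables elongate at about 0.1 µm/s. You would be recording a sixth of the proper rate in a fungus whose colonies look healthy.

Glycerol suits GFP-tropomyosin, but for Lifeact you need less expression. Replace it with 2% threonine plus 0.01% glucose, both overnight and during imaging. Although threonine induces alcA, that little glucose brings output below the glycerol level while leaving enough signal to track. You should then see near-normal growth of roughly 0.4–0.6 µm/s. If the cables are long and meshed, raise the glucose slightly, staying well below 0.1%.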